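Judged by a whole-cell assay, the protein DLC1 seems to do nothing to its target, Rho, in blood vessel cells. That verdict is wrong. Imaging just the cell's underside shows Rho activation blocked there, an effect lost when the entire cell is extracted.

Sequencing users meet something similar in trypanosomes. Local surges of antisense RNA, a sign of transcription overrunning, show up in the polyadenylated fraction but hardly at all in broader libraries, probably because unchanged RNA dominates. In each case, the more inclusive measurement says less about the part that matters.

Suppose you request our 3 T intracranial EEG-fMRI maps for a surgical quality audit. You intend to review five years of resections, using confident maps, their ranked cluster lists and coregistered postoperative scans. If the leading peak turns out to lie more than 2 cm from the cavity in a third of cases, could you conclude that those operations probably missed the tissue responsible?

That third is an inclusive measurement too. Its informative part, like the cell's underside or the selected RNA, consists of operations that removed no significant cluster. The remainder removed a lower-ranked one, and such patients often do well, perhaps because contacts dim the signal within about 1.75 cm and disturb the ranking. A combined figure would loosen the link with failure and could count successful operations as misses.

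We advise checking every significant cluster against the cavity. Treat a map as suggesting poor outcome only if none was resected. If a weaker cluster was, enter "indeterminate", however distant the leading peak. Experience elsewhere is mixed, so before using this distinction in your audit, compare the two subgroups' actual outcomes at a year or more.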